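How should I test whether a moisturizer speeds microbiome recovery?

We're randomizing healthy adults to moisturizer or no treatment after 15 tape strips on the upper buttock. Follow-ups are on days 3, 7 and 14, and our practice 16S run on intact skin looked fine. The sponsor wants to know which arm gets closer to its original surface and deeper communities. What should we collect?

Take your deep baseline at about 10 strips, stopping short of wound depth. By 15, bacterial DNA is typically undetectable, and measuring both arms against contaminants could hide a real benefit. Before applying any product, swab separate 0-, 5- and 10-strip patches on the side opposite the wounds. Make three wounds with your 15 strips, so each appointment has a previously unswabbed one, and compare arms on distances to personal baselines. Other groups have had varying results, so confirm your cutoff first using qPCR against air-exposed swabs.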